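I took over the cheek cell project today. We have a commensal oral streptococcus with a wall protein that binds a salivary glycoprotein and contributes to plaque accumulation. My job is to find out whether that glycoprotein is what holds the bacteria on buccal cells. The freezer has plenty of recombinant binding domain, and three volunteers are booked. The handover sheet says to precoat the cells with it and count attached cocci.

That role in plaque bothers me. If the protein sticks to itself, my coating could hide the glycoprotein yet recruit cocci, even without added zinc. I would see no drop and dismiss the right ligand. So I need another adhesin that binds this glycoprotein as my principal competitor. I'll run it beside buffer, our domain and a nonbinding relative, with proteins equimolar, and tally clustered cocci as well as totals. Inhibition by the competitor alone would support a shared ligand. Steady totals with fresh clusters would hint at bridging, though I couldn't call that proven.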